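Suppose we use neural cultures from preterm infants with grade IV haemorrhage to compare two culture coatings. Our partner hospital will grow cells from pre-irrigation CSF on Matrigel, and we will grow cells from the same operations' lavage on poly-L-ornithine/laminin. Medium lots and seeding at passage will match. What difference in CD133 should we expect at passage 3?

One arm gets a cavity's original contents and the other gets its washings. Sharing a donor doesn't make these equivalent, because free-floating material that has built up tends to be removed first.

Shed stem cells probably follow that pattern, although nobody has established why the fractions differ. On the small amount of evidence available, expect around 60% positive cells at your partner's site and less than half that at yours, even if the coatings are equally good. You would wrongly credit Matrigel.

Both arms should start from the undiluted CSF drawn before irrigation. Spin that first syringe at 370 × g for 10 minutes, resuspend the pellet, and divide it equally between the coatings in one laboratory. Don't top up either half with lavage cells. If you want to save those, grow them apart and leave them out of the comparison.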